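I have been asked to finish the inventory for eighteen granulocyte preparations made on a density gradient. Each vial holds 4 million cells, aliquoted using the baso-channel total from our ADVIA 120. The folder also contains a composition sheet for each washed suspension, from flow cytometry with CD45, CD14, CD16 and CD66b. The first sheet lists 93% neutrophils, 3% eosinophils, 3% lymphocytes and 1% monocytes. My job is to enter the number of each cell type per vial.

My first thought is to check where the percentages came from. Gradient separation makes neutrophils shed myeloperoxidase, and an analyser that sorts cells by that enzyme then calls some of them monocytes. If these were ADVIA differentials on the isolated cells, I could not use them.

They are flow results, though, and the cells were identified by surface lineage markers. Peroxidase staining played no part. The analyser supplied only the total, through its baso channel, which reads nuclear features and is unaffected by the enzyme loss. Both inputs are therefore suitable as they stand.

I will simply multiply each fraction by the cells per vial. For the first preparation, that gives 3.72 million neutrophils, 120,000 eosinophils, 120,000 lymphocytes and 40,000 monocytes, which add up to 4 million.

For the other seventeen, I will match the sample identifiers, check that the fractions sum to about 100% and repeat the arithmetic. I will note the source of each measurement in the inventory. Nothing here needs recounting or adjusting.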